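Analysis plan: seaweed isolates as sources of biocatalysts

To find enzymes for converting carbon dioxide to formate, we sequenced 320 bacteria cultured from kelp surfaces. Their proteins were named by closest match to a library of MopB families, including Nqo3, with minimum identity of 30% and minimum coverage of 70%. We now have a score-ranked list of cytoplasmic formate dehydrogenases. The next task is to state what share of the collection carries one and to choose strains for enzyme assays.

A shortlist copied from this ranking could overstate the number of carriers and send strains to assay on the strength of a complex I subunit. Nqo3/NuoG resembles the enzyme over much of its length while lacking its cofactor, and neither a high score nor the presence of Nqo3 in the library rules it out. How often this happens in our collection must be determined directly.

We will recover complete genes by nucleotide search and translate them with selenocysteine intact. The entire list, from the top score down, will then be aligned with verified enzymes and NuoG proteins. A solved structure will identify the metal-binding position, as distinct from the iron-sulfur sites. Cysteine or selenocysteine there qualifies a sequence, its clear absence disqualifies it, and incomplete or unclear cases stay unresolved. A tree and the neighboring genes will provide a cross-check.

The carrier share will be strains with a qualifying sequence divided by 320, shown with and without unresolved cases, beside the fraction of hits discarded. Assays of qualifying strains must still establish substrate, activity and direction.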